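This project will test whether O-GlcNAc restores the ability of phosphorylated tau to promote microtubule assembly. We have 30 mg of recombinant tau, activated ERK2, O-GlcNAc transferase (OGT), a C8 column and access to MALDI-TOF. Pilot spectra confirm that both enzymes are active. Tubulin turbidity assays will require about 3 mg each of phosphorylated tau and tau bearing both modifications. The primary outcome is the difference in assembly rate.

Preparation order will be fixed in advance, because poorly glycosylated material could make a real effect look absent. We will add and enrich the sugar before adding any phosphate. Starting with ERK2 would improve glycosylation only about 1.4-fold and would forfeit C8 enrichment, probably because mixed phosphoforms obscure the retention difference.

Ten milligrams of tau at 0.8 mM will react with 10 µM OGT and 10 mM UDP-GlcNAc for three days at pH 7.6 and 31°C. After heating and centrifugation, we will collect narrow C8 fractions and score each as its mass gain divided by 203 Da. Low-scoring fractions will be desalted, glycosylated again and refractionated. We will budget on recovering about a third of the input.

The enriched pool and unglycosylated tau will then receive identical ERK2 treatment, with no further fraction selection. Phosphate counts, calculated as additional mass divided by 80 Da, should be similar and will be checked before the assay.

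We will compare maximum turbidity slopes at equal tau concentrations and report sugar content alongside them. Conclusions will apply to a partly occupied mixture.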